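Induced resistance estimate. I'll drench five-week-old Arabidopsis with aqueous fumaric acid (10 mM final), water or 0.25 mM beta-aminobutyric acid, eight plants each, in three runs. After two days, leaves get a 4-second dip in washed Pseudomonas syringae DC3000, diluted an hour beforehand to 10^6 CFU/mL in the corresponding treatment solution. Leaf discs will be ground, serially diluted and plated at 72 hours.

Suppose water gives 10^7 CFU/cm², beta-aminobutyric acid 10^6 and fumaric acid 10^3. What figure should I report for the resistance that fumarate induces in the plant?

Fumarate taken up by the roots could conceivably inhibit bacteria in the leaf, but Arabidopsis leaves already hold millimolar fumarate, and Pseudomonas uses it as a carbon source at moderate pH. Uptake is very unlikely to explain a 10,000-fold drop.

The inoculum tube matters much more. Unbuffered 10 mM fumaric acid has a pH of roughly 2.5, at which much of the acid is uncharged and can enter cells and acidify their cytoplasm. DC3000 tolerates acid poorly, so an hour there should kill most of it, plausibly by several logs. Water and 0.25 mM beta-aminobutyric acid impose no comparable stress. Your fumaric acid plants would therefore receive far fewer live bacteria, which could account for the entire difference.

You shouldn't report any figure for induced resistance from this design. The apparent four-log protection most likely reflects a killed inoculum, and any plant contribution cannot be separated from it. Keep the drenches, but dip all plants in one common suspension in 10 mM MgCl2, plate that suspension, and confirm equal leaf counts on day zero. Then report the log difference from water at 72 hours. Plating your original suspensions after their hour of waiting would quickly confirm the killing.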